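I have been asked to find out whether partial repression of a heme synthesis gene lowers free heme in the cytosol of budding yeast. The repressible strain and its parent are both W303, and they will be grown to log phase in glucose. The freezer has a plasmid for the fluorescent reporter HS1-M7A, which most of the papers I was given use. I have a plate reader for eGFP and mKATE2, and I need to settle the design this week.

Before I borrow those papers' baseline, I need to know whose cells it describes. The familiar 20-50% occupancy of M7A comes from S288C derivatives, where a transposon partly disables Hap1. W303 has functional Hap1 and much less free heme, apparently in large part because cytosolic catalase removes the peroxide that mobilizes heme. M7A will probably start nearly empty, so even successful repression could leave its signal unchanged. The tighter-binding HS1 should be about 70% occupied, with room to fall. That is the plasmid I need.

My order of work is as follows.

1. I will confirm the HAP1 genotype of both strains.
2. I will put each sensor into each strain and calibrate it there. With R as eGFP/mKATE2, heme-depleted cells give R_empty, and permeabilized, hemin-saturated cells give R_full. Occupancy is (R − R_empty)/(R_full − R_empty).
3. I will read both sensors without repression and keep the one whose downward range most clearly exceeds replicate noise. This pilot matters because the W303 figures rest on few cultures, and the preference for HS1 is inferred from its baseline. M7A is often below 10% with functional Hap1, but it can reach about 40%.
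4. If M7A is unexpectedly full, I will consider peroxide and check catalase activity. If it reads a few percent while HS1 is well loaded, I will treat that as normal and will not call the parent heme-deficient.
5. I will compare repressed and control cultures with the chosen sensor and measure total heme separately, since the two pools can move in opposite directions.

Any later time course must use matched HAP1 genotypes, because losing Hap1 slows delivery of new heme. A different medium or growth phase will need another pilot. I will report occupancy, since a concentration would require assumptions about sensor affinity and heme oxidation state.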